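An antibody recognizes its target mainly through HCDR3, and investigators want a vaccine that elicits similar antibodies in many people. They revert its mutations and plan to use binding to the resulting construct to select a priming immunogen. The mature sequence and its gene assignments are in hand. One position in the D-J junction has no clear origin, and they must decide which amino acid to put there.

Junctions arise through random trimming and nucleotide addition, so this position has a distribution of residues across people. Ancestral inference estimates one draw, but a vaccine encounters the distribution. The best single representative is therefore its mode, which need not be the mature or D-encoded residue.

To estimate it, search several unexposed donors' deep repertoires for similar-length HCDR3s with the same reverted D-J pattern and spacing, leaving this position unrestricted. Counting clonotypes once per donor, calculate frequency = matches carrying a residue / all matches. Choose the highest regardless of binding, treating sparse counts or near ties as unresolved.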